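# Counting phosphate-rich grains in triggered dust spectra

## Trigger mode changes the share

In Cassini Cosmic Dust Analyzer cation spectra of E-ring ice grains, recognized phosphate-rich grains are concentrated in impact-triggered recordings, although most salt-rich spectra are ion-triggered. Dividing by the whole salt-rich class gives a phosphate share nearly threefold lower than using impact-triggered spectra alone.

## What losing Na⁺ might do

Recording starts on the impact charge or when an ion species reaches the multiplier, usually Na⁺ for salt-rich grains. Ion triggering omits that species and everything lighter, so a Na⁺-triggered spectrum lacks the 23 u line, a defining salt-rich feature.

One possible explanation, which has not been shown, is that phosphate-rich spectra then drop out of the class, while cluster peaks keep chloride- and carbonate-rich spectra recognizable. This depends on how you apply the criteria, because the defining hydroxide peak at 63 u is still recorded.

Alternatively, phosphate-rich grains may trigger on impact more readily. Counting only impact-triggered spectra would then inflate their share by up to about threefold.

## Calculating both shares

Identify phosphate-rich spectra by peaks at 125, 165 and 187 u (±1 u), alongside 63 u and, where recorded, 23 u. Mass calibration normally uses those last two lines, so Na⁺-triggered spectra must be calibrated without 23 u. Tabulate subtype against trigger mode.

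Let f be the impact-triggered fraction of the salt-rich class. The chance that all k phosphate-rich spectra are impact-triggered by coincidence is f^k. If only most are, use the binomial tail. One or two spectra are too few to tell. If both trigger modes give similar shares, the usual whole-class count is appropriate.

With an association, restricting the count is workable, though not proven more accurate. Among N impact-triggered salt-rich spectra, calculate the phosphate-rich fraction p and its standard error, √[p(1−p)/N]. Calculate the whole-class share too. For restricted ratios, such as carbonate to phosphate, recount both subtypes among impact-triggered spectra.

The association is known for E-ring spectra from 2004–2008. Whether it extends to later data, plume crossings or other classifiers is not established.

## Cropping spectra to choose a denominator

Crop impact-triggered spectra just after Na⁺ and reclassify them blind. If subtypes survive equally, use the whole class. If mainly phosphate-rich spectra drop out, restrict, then search ion-triggered spectra outside the class for phosphate peaks. Finding roughly pN(1−f)/f supports restricting, while finding none favors the whole class. If you cannot check, present both shares as a range.

Whichever denominator you choose, report both estimates and rely on the conclusions that hold under both.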